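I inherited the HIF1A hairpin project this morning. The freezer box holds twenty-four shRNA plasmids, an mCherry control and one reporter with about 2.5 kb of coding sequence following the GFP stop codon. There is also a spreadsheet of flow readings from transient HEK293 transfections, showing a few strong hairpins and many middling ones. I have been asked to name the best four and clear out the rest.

Before I discard anything, I need to think about that 2.5 kb. An insert so long can hide real knockdown, enough to push a useful hairpin below my cutoff. Sites far from GFP tend to fare worse, so even the order in the spreadsheet is doubtful. The main job is to rebuild the assay with short reporters and give each hairpin its own piece of target.

I'll map all twenty-four sites and group them into native fragments of about 400–650 bp, leaving out regions nobody targeted. I want sites close to GFP, with a few dozen flanking bases, and a site shared between neighbours wherever I can manage it. Each fragment goes into the same backbone, in the sense orientation, immediately after the stop codon.

Next I'll co-transfect hairpin, matching reporter and mCherry. The constructs may differ in brightness, so each gets its own empty-vector and non-targeting wells.

At 48 hours I'll run the cytometer and multiply the percentage of positive cells by their geometric mean, giving G for green and R for red. With G₀ and R₀ from that fragment's empty-vector wells, my percentage knockdown is 100 × [1 − (G/G₀)/(R/R₀)]. I'm looking for more than about 75%, with R/R₀ around one, since hairpins sometimes boost fluorescence nonspecifically.

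Then I'll graph the scores against distance from the junction and compare the shared hairpins. If far sites still lag, or two fragments conflict, I'll move those sites nearer GFP and repeat. Any gap smaller than the discrepancy between fragments is a tie.

Could I just correct the spreadsheet for distance? No, the relationship is too scattered. The evidence is narrow, too, and doesn't disentangle length, distance and folding. My fragments might themselves fold unnaturally, so I'll confirm the four finalists on native HIF1A mRNA. Until then, all the plasmids stay in the box.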